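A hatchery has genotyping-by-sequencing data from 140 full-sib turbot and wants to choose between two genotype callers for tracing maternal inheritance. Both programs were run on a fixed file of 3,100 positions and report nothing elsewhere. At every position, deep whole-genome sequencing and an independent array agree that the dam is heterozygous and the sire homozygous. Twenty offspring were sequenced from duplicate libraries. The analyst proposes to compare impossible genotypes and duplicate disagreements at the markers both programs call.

The right comparison follows from where wrong calls can originate. Suppose an output covers M truly monomorphic sites and S segregating sites in n fish. If the error rates per call are u and v respectively, then, ignoring missing calls,

expected errors = n(Mu + Sv).

A comparison at shared, segregating markers examines only the second term. During SNP discovery, M is very large, and a caller that mistakes misread bases for second alleles can fill its output with spurious SNPs while v looks excellent. That is when all sites need to be sorted into Mendelian classes and assessed separately.

Here every reported position has an independently confirmed heterozygous dam. Thus M = 0, the expression reduces to nSv, and the analyst's proposal examines the only term there is. It can proceed as follows.

1. Remove poorly sequenced or unrelated fish from both outputs.
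2. Label the sire AA and the dam Aa at each marker. The sire always transmits A, so offspring must be AA or Aa, in roughly equal numbers.
3. At the shared markers, divide the number of aa calls by all offspring calls to obtain the rate of impossible genotypes.
4. Confusing AA with Aa breaks no inheritance rule, so also divide disagreeing duplicate genotype pairs by all pairs in which both were called.
5. Repeat over a range of genotype quality cutoffs, recording how many calls survive. The same score need not mean the same reliability in two programs.
6. Plot both rates against retained calls, and choose the caller with fewer errors at the yield the hatchery needs.

These rates miss a permitted but wrong genotype that recurs in both duplicates, so they should be reported as measures of detectable error.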